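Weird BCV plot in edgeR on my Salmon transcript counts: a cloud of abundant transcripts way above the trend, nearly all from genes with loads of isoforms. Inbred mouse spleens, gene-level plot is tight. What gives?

That's almost certainly read assignment ambiguity. Isoforms share exons, so Salmon's split between them varies across samples, and edgeR treats that as biological variation. Summing to genes cancels it, hence your tight gene plot.

Rerun Salmon with --numGibbsSamples 100 (or --numBootstraps 100), unless you already have those replicates. Import with s <- catchSalmon(paths) and build your DGEList from s$counts / s$annotation$Overdispersion. Then filter, normalise and estimate dispersions as usual. As a quick check, the cloud transcripts should have large Overdispersion values and drop towards the trend after scaling.

If some remain, plot their counts by sample. Isoforms flipping between zero and high while the gene total holds steady are probably indistinguishable, so group them with Terminus or report them at gene level.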